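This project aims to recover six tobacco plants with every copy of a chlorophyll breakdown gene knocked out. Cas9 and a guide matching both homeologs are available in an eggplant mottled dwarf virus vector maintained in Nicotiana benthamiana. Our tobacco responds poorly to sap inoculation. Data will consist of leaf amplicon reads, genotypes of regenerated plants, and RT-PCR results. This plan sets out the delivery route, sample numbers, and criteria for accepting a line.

**Delivery.** Tobacco will be the rootstock. Although source-sink reasoning suggests placing it on top, rootstocks can be expected to give about three times more editing, probably through wider infection. Evidence is limited and the mechanism is unproven, so a few reversed grafts will serve as a check.

1. Under insect-proof containment, we will pair plants six to eight weeks old with matching stems. We will decapitate the tobacco, retain several leaves and their buds, split the stem about 1 cm, insert a wedge-cut N. benthamiana shoot, and wrap the union.
2. Grafts will heal for seven days at 27°C and 80% humidity under continuous light, then grow at 25°C with 16-hour days.
3. We will rub fresh infected sap onto two scion leaves and rinse. Symptoms should reach the scion in about two weeks and the tobacco two weeks later.
4. About a week after that, we will sample young, symptomatic rootstock leaves and calculate indel reads divided by total reads for each homeolog.
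5. Sterilized discs from the most edited leaves will spend four to six weeks on Murashige and Skoog medium with 1 mg/L benzylaminopurine, without selection. Shoots will root without hormone for about three weeks.

**Sample size.** Using leaf editing directly would overestimate recovery, apparently because infected cells regenerate poorly. We will forecast the edited plant fraction as half the leaf frequency. Complete knockouts will be rarer, so with leaves around 50% edited we will assume one in seven. Six knockouts then require about 42 regenerants on average, and we will raise 70, revising this as genotypes arrive.

**Acceptance.** We will genotype every target copy and test separately for virus by RT-PCR. Only about a tenth of regenerants may be both edited and virus-free, so we will also keep infected, edited plants, whose seedlings are expected to lack virus. Lines will be accepted once selfed progeny confirm virus loss and inheritance, since chimeric edits may not transmit.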